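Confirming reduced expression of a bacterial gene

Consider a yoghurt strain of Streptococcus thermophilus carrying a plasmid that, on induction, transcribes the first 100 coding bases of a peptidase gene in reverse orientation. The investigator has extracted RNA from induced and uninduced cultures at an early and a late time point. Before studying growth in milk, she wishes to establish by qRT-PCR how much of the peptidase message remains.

The answer can depend chiefly on where the primers sit. An amplicon within the first 100 bases also detects the antisense and its plasmid. One wholly downstream may miss the knockdown, because RNA beyond the paired site can outlast the site itself. The primary amplicon should therefore span the boundary, running from about +25 to about +175. Only the native sequence carries both primer sites, and a break between them prevents amplification.

DNase-treated RNA is copied with random primers. Secondary assays cover +250 to +370, any later operon genes, and the antisense's transcribed vector–insert junction. For each amplicon and time, the fraction remaining is 2^(−ΔΔCt), with ΔΔCt being the induced minus uninduced difference in reference-corrected Ct.

The spanning assay must ignore purified plasmid and be insensitive to inducer in empty-vector cells. Equal parts of induced and uninduced RNA, pooled before copying, should return their linear average.

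Local depletion is not well established across species, and reports conflict, so investigators should check whether spanning and downstream results diverge. If neither declines, a protein assay is needed to detect blocked translation.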